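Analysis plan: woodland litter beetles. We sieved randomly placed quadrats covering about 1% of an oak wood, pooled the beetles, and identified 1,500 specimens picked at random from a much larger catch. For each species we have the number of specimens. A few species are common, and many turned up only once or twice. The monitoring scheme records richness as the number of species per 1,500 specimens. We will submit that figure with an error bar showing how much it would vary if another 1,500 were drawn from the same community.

We will use Fisher's classical variance for a species count under the logseries.

That variance levels off near α ln 2, where α is the diversity parameter. It misleads when attached to a total extrapolated to a whole region, because it ignores how little was sampled. From 1% of a region, the real standard error is about three to five times larger. Our quadrats do cover about 1% of the wood, but the scheme asks for species per 1,500 specimens, and we identified exactly that number. Nothing is extrapolated, so the classical variance answers the question.

1. Record the observed species count s, with n = 1,500.

2. Check the logseries fit. Species seen once should be roughly twice as numerous as species seen twice. Run a chi-squared test on abundance classes, pooling those with small expected counts.

3. Solve s = α ln(1 + n/α) numerically for α.

4. Calculate Var(s) = α ln[(2n + α)/(n + α)] − α²n/(n + α)². This is the variance of the count, which is distinct from the variance of α. With n much larger than α, its square root should be close to √(0.69α).

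5. Report s ± 1.96√Var(s), labelled as species per 1,500 specimens.

6. Check the calculation by generating a large logseries community with the fitted α, holding it fixed, and repeatedly drawing 1,500 individuals. Repeat for several communities. The typical spread of counts within a community should match the calculated standard error.

The error bar assumes that individuals are drawn at random. It does not include patchiness between quadrat positions or changes between seasons, and the report will say so. If the fit is poor, we will report the count and flag the error bar as unreliable. The area of the wood does not enter the calculation, and no widening is needed.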